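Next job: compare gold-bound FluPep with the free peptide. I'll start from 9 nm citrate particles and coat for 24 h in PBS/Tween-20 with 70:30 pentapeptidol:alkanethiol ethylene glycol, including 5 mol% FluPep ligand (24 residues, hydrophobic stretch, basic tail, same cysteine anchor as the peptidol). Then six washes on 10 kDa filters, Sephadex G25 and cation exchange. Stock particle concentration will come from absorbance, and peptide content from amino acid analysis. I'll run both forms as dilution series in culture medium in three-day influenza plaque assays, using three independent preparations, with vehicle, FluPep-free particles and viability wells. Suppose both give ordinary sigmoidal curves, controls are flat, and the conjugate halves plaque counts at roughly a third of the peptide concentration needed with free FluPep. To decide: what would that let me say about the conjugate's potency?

I could say that the conjugate is roughly three times as potent as free FluPep per mole of peptide in this plaque assay, provided the difference holds across the three preparations.

The comparison has the right denominator. Amino acid analysis measures the peptide actually present, so I am not assuming that 5 mol% in the coating mixture gives 5 mol% on the gold. Residues absent from the peptidol will distinguish FluPep from the rest of the coat.

Unbound ligand could survive the cleanup, since a hydrophobic, basic peptide may associate with the particles or follow them through cation exchange. However, the analysis would count that peptide too. If it behaved like free FluPep, it would pull the potency ratio towards one, so it would not explain a threefold advantage.

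Flat responses to vehicle and FluPep-free particles exclude appreciable inhibition by the carrier, and normal viability excludes cell damage as the reason for fewer plaques. Ordinary sigmoidal curves make the midpoints suitable for comparison.

I'll fit each preparation separately and report both IC50 values in peptide units, their ratio with a confidence interval calculated on the log scale, and the conjugate's IC50 in particle units alongside its loading. The gain could come from multivalent presentation or from keeping the peptide better dispersed, and either would be a real improvement in potency under these conditions.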